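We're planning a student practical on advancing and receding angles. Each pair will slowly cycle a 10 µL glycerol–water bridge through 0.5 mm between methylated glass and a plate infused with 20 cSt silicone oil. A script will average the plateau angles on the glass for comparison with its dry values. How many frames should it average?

The script assumes that a contact line slides at a constant angle, yet that line is linked to a lubricated surface. Lubricant can cross such a link and, where it wets only partly, probably builds a ridge that hinders sliding. Your glass will receive oil this way, so the script would average pieces of a slope, and students would report values that depend on the chosen window.

No frame count fixes that. With oil present, the glass sweeps about 30°, roughly twice its dry range, and has no plateaus, because the infused end does nearly all the moving. Have the script plot angle and radius against height for each end, and report the full sweep. For advancing and receding angles, have students cycle a sessile drop's volume on oil-free glass, then repeat after oil reaches it to see the range widen.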